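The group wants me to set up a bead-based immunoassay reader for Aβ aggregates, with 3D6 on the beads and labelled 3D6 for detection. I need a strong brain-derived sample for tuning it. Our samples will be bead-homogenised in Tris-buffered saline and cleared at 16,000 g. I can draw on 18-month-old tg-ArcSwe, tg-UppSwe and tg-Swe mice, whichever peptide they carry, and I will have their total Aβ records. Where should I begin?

The reader will only see what stays in my supernatant, so the total Aβ records are a poor guide. By 3D6-3D6 ELISA, tg-UppSwe gives the strongest signal of the three at 16,000 g, despite its much smaller burden, and the weakest at 100,000 g. With the same extract and antibodies I expect that order on beads too, but it is known from the ELISA, so I should confirm it.

I will homogenise several cerebra per line at 1:5 and spin for an hour at 16,000 g and 4 °C. After mixing, half of each supernatant goes to 100,000 g and half stays cold in an identical tube. Both get read in serial dilution against wild-type brain. That tells me the sedimenting share, though not its origin.

I must resist adding a harder spin or a filter to protect the fluidics, since I could remove the material I want. I will start tuning with well-mixed tg-UppSwe extract and switch only if another line beats it at 16,000 g by more than the spread between mice.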